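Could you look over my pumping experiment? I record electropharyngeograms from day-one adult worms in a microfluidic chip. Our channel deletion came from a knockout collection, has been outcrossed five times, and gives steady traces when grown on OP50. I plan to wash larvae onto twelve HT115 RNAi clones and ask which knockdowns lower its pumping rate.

Validate the line first. A hidden mutation can spare worms on OP50 yet impair growth and pumping on HT115 without RNAi. RB2355's copper-importer mutation is the precedent, though one stock cannot tell us how often this happens.

Raise several outcrossed lines, wild type and an independent CRISPR null on OP50 and pure empty-vector HT115. Use bleached eggs, since washed larvae carry OP50 and even 1% can disguise the defect. Compare time to mid-L4 and stage-matched pumping. Proceed only with lines that match the independent null on HT115.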